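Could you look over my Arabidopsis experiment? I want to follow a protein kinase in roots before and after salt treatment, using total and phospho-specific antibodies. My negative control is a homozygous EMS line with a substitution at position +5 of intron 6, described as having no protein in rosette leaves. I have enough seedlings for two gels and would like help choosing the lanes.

Add roots from a validated deletion line, and expect your EMS line to show some kinase both with and without salt. Its coding exons are intact and its donor may only be weakened, so the leaf result cannot guarantee an empty root lane. The same caution applies in mice, where the supposedly protein-free Atchoum allele yields GCN2 in fibroblasts.

Load six lanes on each gel, comprising wild-type, EMS and deletion roots, each untreated and salt-treated. Lyse directly in denaturing buffer. Probe one membrane for total kinase and the other for the phosphorylated form. Separate membranes prevent the first antibody from obstructing the second.

Judge absence from the total blot, since protein can be present without being phosphorylated. A band shared by wild type and the EMS line but missing from the deletion is residual kinase, whereas one in all three suggests cross-reactivity. Divide the loading-normalized EMS signal by the wild-type value to estimate what remains.

If protein persists, make the deletion your control. If the EMS roots prove blank, you can use them with this antibody.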